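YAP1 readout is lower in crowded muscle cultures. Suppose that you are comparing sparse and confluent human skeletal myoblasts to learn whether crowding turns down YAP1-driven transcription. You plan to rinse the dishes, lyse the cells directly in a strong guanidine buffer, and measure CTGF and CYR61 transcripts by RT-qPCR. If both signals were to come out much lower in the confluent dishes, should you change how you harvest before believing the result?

No change is needed. Harvesting becomes a concern when the measurement requires YAP1 protein to remain with DNA. RIPA extraction removes it from the chromatin pellets of cultured human muscle cells, which is why intact cells are crosslinked with 1 mM dithiobis(succinimidyl propionate), or DSP, ahead of harsh washes. Localization blots can use ordinary fractionation, checked by immunofluorescence because nuclear recovery varies among laboratories.

Your assay measures RNA. The transcripts were made while the cells were alive, and wherever YAP1 goes after lysis, their amounts are unaffected. Crosslinking would add handling and could make RNA recovery harder.

Proceed in the usual way:

1. Grow at least three independent sets of sparse and confluent cultures. Harvest them at the same interval after feeding, because fresh serum induces both genes.
2. Lyse promptly in the guanidine buffer, which inactivates RNases.
3. Purify the RNA, treat it with DNase, and confirm its concentration and integrity.
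4. Reverse-transcribe equal amounts, including a reaction without reverse transcriptase to reveal genomic DNA.
5. Amplify CTGF, CYR61 and two reference genes that hold steady across densities. Use primers with efficiencies near 100%, and include wells without template.
6. For each sample, subtract the mean reference Ct from the target Ct to obtain ΔCt. Subtract the sparse ΔCt from the confluent ΔCt to obtain ΔΔCt.
7. Calculate relative expression as 2^(−ΔΔCt). A ΔΔCt of 2, for example, would mean one quarter of the sparse level. Do the statistics on the ΔCt values from independent cultures.

A reproducible fall in both transcripts is consistent with reduced YAP1 activity. Keep your harvest as planned, without a crosslinker, and report such a fall as lower YAP1 target gene expression in crowded cells.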